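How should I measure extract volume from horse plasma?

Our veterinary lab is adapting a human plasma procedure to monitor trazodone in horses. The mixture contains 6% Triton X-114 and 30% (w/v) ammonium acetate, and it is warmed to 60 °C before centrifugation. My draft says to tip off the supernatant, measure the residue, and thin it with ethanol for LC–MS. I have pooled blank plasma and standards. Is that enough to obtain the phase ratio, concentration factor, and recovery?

Your draft probably needs one more separation. With 20–30% ammonium acetate, the surfactant can form a middle band with aqueous liquid on both sides, probably in part because salt makes the water denser. Tipping the tube leaves the bottom liquid in your residue, making it larger, saltier, and more dilute than the true extract. This arrangement is known from just one plasma system, so verify it with your horse plasma.

1. Take a pilot tube through the heating and centrifugation. Count its layers and identify the viscous one.
2. Decant the top aqueous layer, save it, and record its volume as Vupper.
3. If there is a bottom aqueous layer, guide a microsyringe needle to the floor of the tube. Aspirate slowly, leaving the viscous material behind. Save this liquid and record it as Vlower.
4. Centrifuge the remainder and remove any further aqueous liquid.
5. Measure the surfactant volume, Vs. Then add ethanol and note the final volume.
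6. Calculate the phase ratio as Vs/(Vupper + Vlower) and the theoretical concentration factor as Vsample/Vs. Specify whether the sample means plasma or total mixture, and divide the factor by the ethanol dilution.
7. For recovery, compare blanks spiked before extraction with blanks spiked afterward. Assay the saved liquids for lost trazodone, and evaluate matrix effects separately.

Step 3 matters most. Skipping it divides your apparent concentration factor by 1 + Vlower/Vs, and replication will not expose the mistake because every tube can retain a similar amount.

Also consider whether you need 30% salt, which can recover less drug than lower concentrations do. Start at 10%, and since trazodone is a weak base, try a higher pH before more salt. If recovery is adequate and you get just two layers with surfactant underneath, your original draft will work.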